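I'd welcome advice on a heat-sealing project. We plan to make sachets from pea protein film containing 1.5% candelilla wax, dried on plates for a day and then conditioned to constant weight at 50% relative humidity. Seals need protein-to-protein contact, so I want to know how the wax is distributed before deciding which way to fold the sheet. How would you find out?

Variable moisture is what most people fear in sealing work, but your conditioning takes care of it. The harder matter is that your decision depends on what the outermost material is made of. A skin can follow the contours of whatever lies beneath it so closely that a view of shape alone shows a single body.

If you chose the customary freeze fracture under the scanning electron microscope (SEM), you could see wax beads in compact protein and decide that either face would seal. Yet this film can give exactly that picture with wax enriched on both sides, probably because the zones break with similar relief. Nor can you assume that the plate side is clean because wax floats. The lower layer can even be the thicker one, though evidence on this is sparse.

Cast a batch in your normal way, with Sudan III mixed into the wax before emulsification. Look for red borders in cross-sections at roughly 200× under differential interference contrast, with an unwaxed film for reference. Then mount one piece air side up and another plate side up, and search several SEM fields on each at 1000–2500× for waxy crusts. Start your sealing trials with whichever face carries less wax folded inward.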